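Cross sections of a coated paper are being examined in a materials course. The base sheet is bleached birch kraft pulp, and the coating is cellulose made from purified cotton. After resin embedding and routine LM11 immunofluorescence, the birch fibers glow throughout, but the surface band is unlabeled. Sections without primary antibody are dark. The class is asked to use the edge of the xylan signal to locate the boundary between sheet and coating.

**What would make such an edge misleading?**
Acetyl groups on native xylan may block LM11, even after arabinose removal. This is why blank walls in developing grain call for urea followed by alkali.

**Which detail settles the matter here?**
The sheet is kraft pulp. Its strongly alkaline cooking has already stripped the xylan of acetyl groups, and purified cotton cellulose brings essentially no xylan of its own.

**How should the class proceed?**
They should trace the fluorescence edge on the existing images and take it as the boundary, just as planned.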